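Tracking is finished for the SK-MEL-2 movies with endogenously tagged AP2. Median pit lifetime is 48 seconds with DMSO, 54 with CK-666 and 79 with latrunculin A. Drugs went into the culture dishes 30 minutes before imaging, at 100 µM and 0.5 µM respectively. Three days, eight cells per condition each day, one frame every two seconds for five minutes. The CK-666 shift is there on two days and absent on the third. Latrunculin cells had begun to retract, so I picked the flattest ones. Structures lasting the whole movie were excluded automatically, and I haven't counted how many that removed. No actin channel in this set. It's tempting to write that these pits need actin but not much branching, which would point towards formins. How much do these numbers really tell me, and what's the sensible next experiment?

They suggest latrunculin slows pits, but don't implicate formins. Your dishes presumably contained serum, which even at 2% can let much branched actin survive CK-666. With three replicates and no proof of inhibition, that result is inconclusive. Latrunculin is confounded by retraction and cell selection, and excluding persistent structures could hide stalled pits under either drug.

First, count those excluded structures and tracks cut off by either end of the movie. Compare persistent fractions and survival curves by day.

Next, if the cells tolerate it, use 0.1% serum for about 18 hours, then add 200 µM CK-666, inactive CK-689 or DMSO for 4 hours. Starvation itself favours flat lattices, so include a full-serum control too. Separately, image the same preselected cells before and 5 to 10 minutes after DMSO or 0.1 µM latrunculin. Keep drugs in the imaging medium. Add dim Lifeact or, better, tagged ArpC3. If Arp2/3 disappears from pits without changing lifetimes or stalling, branching is probably dispensable. Only then test formins, by knockdown, since SMIFH2 also inhibits myosins.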